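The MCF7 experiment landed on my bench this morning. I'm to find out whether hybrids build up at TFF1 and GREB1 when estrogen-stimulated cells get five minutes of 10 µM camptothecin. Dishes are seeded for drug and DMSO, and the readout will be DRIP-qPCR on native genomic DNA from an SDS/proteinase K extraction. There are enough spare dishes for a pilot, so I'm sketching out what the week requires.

Above all, I must wash out the camptothecin and wait 15 minutes before lysing. Each dish, DMSO included, will get a PBS rinse and then drug-free medium at 37°C. I'll keep estrogen present so that the transcriptional stimulus stays constant.

My instinct was to harvest at once, but Top1 would still be covalently attached to broken strands. Denaturing it would strand those nicks beside the new R loops, which would likely unravel in the tube. With the controls barely affected, I could wrongly conclude that the drug does nothing.

I can't assume that 15 minutes is ideal for these genes, so the spare dishes will test resealing. I'll lyse them in 1% SDS with no protease, sonicate, add 0.1 volume of 2.5 M KCl on ice, and measure both loci in the washed, deproteinized precipitate. If protein-linked DNA remains enriched, I'll try longer waits and take the earliest that approaches baseline, since the hybrids may be fading too.

My final numbers will be spike-in-normalized percent input, drug over DMSO, labeled with both exposure and washout times.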